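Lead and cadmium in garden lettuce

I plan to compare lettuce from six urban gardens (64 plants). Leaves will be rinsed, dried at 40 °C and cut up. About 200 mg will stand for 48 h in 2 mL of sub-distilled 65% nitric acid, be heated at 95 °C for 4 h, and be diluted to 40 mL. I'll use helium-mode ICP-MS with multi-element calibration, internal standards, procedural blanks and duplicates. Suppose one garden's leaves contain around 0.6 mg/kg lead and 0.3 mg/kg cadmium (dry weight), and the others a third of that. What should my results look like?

Your results should come out close to the true values: about 0.6 mg/kg lead and 0.3 mg/kg cadmium in the one garden, and about 0.2 and 0.1 mg/kg in the other five, all on a dry weight basis.

Making 200 mg up to 40 mL gives about 3 µg/L lead and 1.5 µg/L cadmium in the high garden's digests, and 1 and 0.5 µg/L in the rest. ICP-MS detection limits for these metals are roughly 0.01 µg/L or better, so even the lower values are comfortably measurable with clean acid and procedural blanks.

Could the digestion or the leaf matrix distort those numbers? To erase the contrast, recovery would have to be about three times lower for one garden, although every sample is lettuce treated in the same way. Two days in concentrated nitric acid followed by four hours at 95 °C releases nearly all the lead and cadmium from such soft tissue. A little silica may remain, but it should hold little of either metal in rinsed leaves. Neither metal is volatile under these conditions, and any acid that evaporates is made up for when you dilute to volume. The 200-fold dilution leaves roughly 0.1% mineral salts, a load whose modest effect on signal the internal standards can correct. Helium mode reduces polyatomic interferences such as molybdenum oxide on cadmium. Any remaining bias is likely to be roughly 10% or less and similar across gardens.

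Expect duplicates to agree to within roughly 5 to 15%, with wider scatter among individual plants. With ten or eleven plants per garden and ordinary plant variation, the high garden should stand out clearly at about three times the others for both metals.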